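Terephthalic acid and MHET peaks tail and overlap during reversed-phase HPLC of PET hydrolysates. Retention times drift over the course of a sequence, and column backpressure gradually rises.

The likeliest cause is poor pH control, together with protein and PET fines fouling the column. Terephthalic acid (TPA) has pKa values near 3.5 and 4.4, so small pH shifts in that region change retention and peak shape, while the rising pressure points to deposits. I'd work in this order:

1. Acidify both mobile phases. Use 0.1% phosphoric acid for UV detection, or 0.1% formic acid for MS. On a 150 × 4.6 mm C18 column, start with 15 to 50% acetonitrile over 15 minutes at 1 mL/min and 30 °C, detecting at 240 nm. Flatten the gradient if the peaks remain close.

2. Clean up the samples. Quench with an equal volume of cold methanol, centrifuge for 10 minutes at about 15,000 g and filter at 0.2 µm. Fit a guard column.

3. Dilute and inject less. Bring samples to about 0.5 mM TPA or below in starting mobile phase and inject 5 µL, since excess buffer, solvent or analyte distorts peaks. Dilute before acidifying, because concentrated TPA precipitates in acid and can block the inlet frit.

4. Wash and equilibrate between injections. End each run with 3 minutes at 90% acetonitrile to remove oligomers, then allow ten column volumes at starting conditions, with the column oven on.

To tell the causes apart, inject a clean TPA and MHET standard five times, then a hydrolysate neat and diluted tenfold. If dilution fixes the shape, the problem is overload or the sample solvent. If standards drift too, suspect pH, equilibration or temperature. If they tail even with fresh acidic eluent, the column is probably fouled or has a void.

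For the existing pressure, replace any guard or inline filter first. Then flush the column to waste with 5% acetonitrile in water, followed by pure acetonitrile, reversing it if the manufacturer allows. Replace it if standards still tail. Keep prepared samples cool and run them promptly, as MHET slowly hydrolyses to TPA.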